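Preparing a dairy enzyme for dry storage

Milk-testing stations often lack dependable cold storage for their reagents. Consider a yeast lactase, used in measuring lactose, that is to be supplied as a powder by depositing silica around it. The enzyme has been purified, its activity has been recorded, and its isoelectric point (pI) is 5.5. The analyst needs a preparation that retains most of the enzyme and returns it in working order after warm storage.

Growing silica is negatively charged, and proteins that are acidic or near neutral overall can escape capture, probably because they attract it poorly. The standard 50 mM Tris at pH 7 suits a pI near 9, but here it may give no filterable powder. An attached basic domain is no assurance, and magnesium chloride or a basic helper protein can leave most protein behind even when precipitate appears.

Start with 50 mM glycine at pH 7.4, free of Tris and additives, which can give almost total capture. Monitor the pH, since glycine buffers very weakly here. The evidence is narrow, the effects of buffer and pH have not been separated, and pI is an imperfect guide, so always test on a small scale.

1. Prepare 1 mL samples at 1 mg/mL in glycine, in Tris, and in Tris with 20 mM calcium chloride, the preferred fallback. Include blanks without protein. Add prehydrolysed tetraethyl orthosilicate at 1:50.

2. Wait one hour, centrifuge at 14,500 × g and wash with water. Assay both liquids. The captured fraction is 1 − (protein mass in supernatant and wash)/(input mass).

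3. Make the main batch in whichever condition captures most. Collect it on 0.7 μm glass fibre, check the filtrate for protein, wash, and dry for 24–48 hours. Each milligram of protein should give around 2.5–3.5 mg of powder.

4. To release the enzyme, mix equal volumes of 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, observing hydrofluoric acid precautions. Use 1 mL per milligram of powder for one hour, then exchange the buffer. Allow for about 0.27 mg of protein per milligram of powder, and compare actual recovery with input.

5. Hold powder and untreated solution at, for example, 37 °C for seven days and 95 °C for 2.5 hours. Judge both against unstressed enzyme by SDS-PAGE, circular dichroism, light scattering and lactase activity.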